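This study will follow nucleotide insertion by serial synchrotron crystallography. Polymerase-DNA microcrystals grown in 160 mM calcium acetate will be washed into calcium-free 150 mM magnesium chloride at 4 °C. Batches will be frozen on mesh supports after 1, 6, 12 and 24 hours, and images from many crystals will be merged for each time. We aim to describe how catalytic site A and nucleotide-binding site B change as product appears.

Site A will initially be modeled as 0.7 calcium and 0.3 magnesium at every time, including the last, because calcium can remain its main occupant after a day of soaking. We will not infer exchange from site B, which can convert fully on its own, or from product, which is cumulative.

Site A occupancies will sum to no more than one, with B-factors restrained toward those of the coordinating atoms. Site B and the reactant/product fractions will be fitted independently. The initial ratio has narrow support and microcrystals may behave differently, so each refinement will also start from calcium occupancies of 0.2 and 0.5.

As a cross-check, calcium alone will be refined to occupancy p, giving a calcium fraction near (18p − 10)/8 for a filled site. We will compare loosely restrained oxygen distances with 2.1 Å for magnesium and 2.3-2.5 Å for calcium or sodium. Anomalous maps will count against calcium only where sulfur or phosphorus is detectable. Occupancies will be reported as approximate, and purely light-ion assignments will require an absence of excess scattering.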